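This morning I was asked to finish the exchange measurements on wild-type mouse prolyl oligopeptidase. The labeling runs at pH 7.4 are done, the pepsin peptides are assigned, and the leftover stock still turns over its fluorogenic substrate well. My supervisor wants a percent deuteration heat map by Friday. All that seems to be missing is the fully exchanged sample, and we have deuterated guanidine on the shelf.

My stock is active, and neither 6 M guanidine nor its taste for short peptides rules out self-digestion. I could lose peptides containing proline or alanine, along with their corrections.

I'll split the stock, saturate half with our covalent active-site inhibitor and verify inactivity before denaturing both halves. The solvent-only half is my chance of seeing the catalytic peptide at its normal mass.

The extent of the loss isn't established, so I'll check both against the undeuterated intensities. Wherever inhibitor rescues a peptide, I'll normalize to the inhibited half.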